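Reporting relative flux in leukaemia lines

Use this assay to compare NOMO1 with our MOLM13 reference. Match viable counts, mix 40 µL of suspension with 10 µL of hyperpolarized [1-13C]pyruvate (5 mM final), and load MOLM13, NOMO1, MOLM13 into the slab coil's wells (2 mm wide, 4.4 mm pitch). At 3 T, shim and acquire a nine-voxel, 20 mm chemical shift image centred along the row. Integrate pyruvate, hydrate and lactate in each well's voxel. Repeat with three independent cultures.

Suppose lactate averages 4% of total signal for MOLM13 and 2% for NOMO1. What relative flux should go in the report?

Cell number, substrate concentration and acquisition are matched, so at these low conversions the lactate fraction is approximately proportional to pyruvate-to-lactate flux per cell. Dividing by each well's total signal cancels differences in polarization and coil sensitivity.

NOMO1 sits between two MOLM13 wells, so consider whether their signal could spill into its voxel. Each voxel is 20/9, or about 2.2 mm, wide. The 2 mm wells therefore sit in alternate voxels, with an empty voxel between them. Neighbouring wells are centred almost on a null of the point-spread function, and each contributes at most roughly a few percent of its signal. That would move NOMO1's 2% by only about 0.1 percentage point, far too little to affect a twofold difference, so no correction is needed.

Calculate the ratio for each independent culture against the mean of its two reference wells, and give the mean and spread of the three ratios. Report NOMO1's relative pyruvate-to-lactate flux as 0.5, or half that of MOLM13.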